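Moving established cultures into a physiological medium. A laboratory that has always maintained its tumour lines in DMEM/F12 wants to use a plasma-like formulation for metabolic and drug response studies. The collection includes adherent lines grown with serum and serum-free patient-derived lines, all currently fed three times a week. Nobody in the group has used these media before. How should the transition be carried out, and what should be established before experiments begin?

Bank each line first, then move to Plasmax or HPLM through 25, 50, 75 and 100% mixtures over about two weeks, keeping parallel DMEM/F12 cultures. Go more slowly with patient-derived lines, leaving their supplements and growth factors unchanged. Dialysed serum gives better nutrient control for the others, but introduce it separately.

Feeding three times a week is unlikely to suffice, because physiological nutrients run out quickly. Feed every one to two days, using about 20 mL per T75, and measure glucose and glutamine at 24, 48 and 72 hours to set the schedule. Serum-free glioblastoma monolayers can clear glutamate within about three hours, so even daily feeding may supply only a pulse. This varies between labs, so check any such lines hourly after a feed before measuring uptake.

Begin experiments after two or three passages with stable doubling times and morphology. Confirm identity, mycoplasma status and relevant stem markers, check that nutrients last in assay plates, and compare drugs using growth-rate-corrected responses.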